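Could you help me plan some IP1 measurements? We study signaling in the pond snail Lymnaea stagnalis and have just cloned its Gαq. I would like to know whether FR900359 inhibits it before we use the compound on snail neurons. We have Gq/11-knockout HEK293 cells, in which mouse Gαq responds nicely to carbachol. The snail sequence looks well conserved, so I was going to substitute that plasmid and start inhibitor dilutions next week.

Cotransfect your snail Gαq with both RIC-8A and the M3 receptor from the first experiment. Despite good conservation, a nematode Gαq can be silent where mouse Gαq works, and remain silent with just the chaperone or just extra receptor. Testing them in turn could make you abandon both. That requirement is documented for a single nematode protein and receptor, and other labs have had mixed outcomes, so use this pilot to check what your snail protein needs.

1. For each 10 cm dish of 2.8 million cells, combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.
2. Alongside that dish, prepare Gαq alone, Gαq with RIC-8A, and Gαq with M3. Match all four with dishes lacking Gαq, using empty vector to keep total DNA at 8 µg. Include mouse Gαq, which verifies the assay but cannot show that conditions suit the snail protein.
3. Wait 48 hours, then dispense 50,000 cells per well into a 384-well plate. Stimulate for 40 minutes at 37 °C in LiCl buffer, using carbachol from zero to 100 µM.
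4. Convert readings to IP1 concentrations and subtract the unstimulated value from each stimulated value. Keep a condition only if the response climbs with dose and exceeds its matched control across three independent transfections. If nothing responds, look at expression and localization before concluding that the protein is inactive.
5. Pick the carbachol concentration for inhibitor work from your own curve, since the largest response may come below the highest dose. Then titrate FR900359 against a vehicle control.
6. Confirm any block by calcium mobilization. Report the two potencies separately, each with its agonist dose, because they can differ substantially.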